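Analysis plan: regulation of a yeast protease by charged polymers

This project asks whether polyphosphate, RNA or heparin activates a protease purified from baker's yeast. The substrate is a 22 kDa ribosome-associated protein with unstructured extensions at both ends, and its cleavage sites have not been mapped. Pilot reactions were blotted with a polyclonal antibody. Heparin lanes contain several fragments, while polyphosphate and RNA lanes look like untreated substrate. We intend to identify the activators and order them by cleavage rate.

A protein that loses a short piece of its tail retains most of its mass and epitopes, so it can look uncut on a blot. Because cofactors can alter the depth of cutting, the heparin fragments do not validate the apparent negatives. We have no evidence yet that polyphosphate or RNA causes short clips, and will test this directly.

**Substrates.** Label position matters most. As the preferred tail is unknown, we will make two versions, each with one Cy5 on a terminal cysteine, one at the N-terminus and one at the C-terminus. Clipping the labeled end will remove signal from the full-length band and release a visible peptide. Both preparations will be purified until free dye cannot obscure that peptide.

**Measurements.** Each version will be incubated with each polymer in the same buffer and sampled at intervals from zero to two hours. Controls will omit polymer, omit enzyme or use a catalytically inactive enzyme. We will run Tris-Tricine gels that retain 2 kDa peptides, leave the front in the gel and record fluorescence over the full lane before staining.

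**Classification.** A polymer will count as an activator if a product of any size accumulates above the no-polymer and no-enzyme controls with either substrate. Product gain should accompany full-length loss. Cleavage with the inactive enzyme will prompt a search for contaminating proteases.

**Rates.** We will compare the two versions to find which end loses its label faster and use that version for ranking, noting any polymer that changes the preference. Full-length fluorescence, relative to time zero, will be fitted to F(t) = P + (1 − P)exp(−kt), with P the plateau and k the rate constant. Polymers will be ordered by initial rate, k(1 − P).

**Reporting.** Fragment sizes and protease autocleavage will be presented separately from rates. Conclusions will cover only the polymer lengths, salt concentration and substrate form tested.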